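Psychologists measure sequence learning by how much people slow when a practised order of key presses is replaced. Participants begin adjusting within a few repetitions, so the average for the whole block probably understates the disruption. Plotting each repetition keeps the stages apart.

In general, merging stages that respond differently makes a sharp, local effect look mild.

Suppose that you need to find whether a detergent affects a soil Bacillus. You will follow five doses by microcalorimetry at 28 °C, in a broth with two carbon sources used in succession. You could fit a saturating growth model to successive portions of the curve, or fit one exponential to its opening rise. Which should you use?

The exponential offers one number for a staged process, and so risks a falsely mild verdict. The carbon sources correspond to early and late repetitions, except that here the sensitive stage may come last. The opening rate also merges maximal rate and nutrient affinity, so separating by time is insufficient.

Use the growth model. In a lactic acid bacterium, an inhibitor can leave that opening rate intact while changing a later phase, and the two parameters can offset each other. Check for this in Bacillus as follows.

1. Plot heat flow against cumulative heat.
2. Mark phases from peaks and shoulders, omitting transitions.
3. Fit maximal rate and apparent affinity to each, without forcing poor fits.
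4. Compare both parameters with the same phase in the control.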